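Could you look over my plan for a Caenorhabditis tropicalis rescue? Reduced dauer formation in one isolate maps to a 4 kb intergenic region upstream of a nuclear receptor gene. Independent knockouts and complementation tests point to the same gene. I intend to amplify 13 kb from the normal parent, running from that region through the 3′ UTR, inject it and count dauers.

Intervals like yours arise from differences between parents, so essential elements they share go undetected and may lie beyond either primer. Start instead by co-injecting overlapping fosmids, which can recombine, covering roughly 25–40 kb on each side of the gene, downstream included. Use about 10 ng/µL each with a fluorescent marker, and compare against your amplicon, single fosmids and marker alone. If only the combination restores dauer formation, trim each end. These distances are borrowed from one C. elegans locus, so let trimming establish yours.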